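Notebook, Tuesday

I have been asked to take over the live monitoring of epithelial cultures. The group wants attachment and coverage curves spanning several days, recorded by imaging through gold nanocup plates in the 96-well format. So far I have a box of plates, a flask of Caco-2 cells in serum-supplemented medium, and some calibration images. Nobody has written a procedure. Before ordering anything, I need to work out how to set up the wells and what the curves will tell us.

These images arise because material next to the gold changes the local refractive index and hence the transmitted light. A rounded, barely attached cell therefore contributes little, while a flattened one contributes much more. My instinct was to leave the metal bare and trust the serum, but that would cost me contact.

I'll use polyethyleneimine (PEI), whose positive charge encourages spreading. It should serve Caco-2 better than collagen IV or poly-L-lysine. That means 50 µL of sterile 100 µg/mL PEI in every well, blanks too, for two hours at 37°C. I must rinse twice with sterile water, or leftover polymer will poison the cells. The baseline comes afterwards, in warm medium, since coating and medium both shift it.

I would also have seeded 10,000 to leave growing room, which risks a sparse readout. I'll start at 20,000 in 100 µL, though that may not be optimal.

Other groups have had mixed success, so my first plate will compare coatings, bare gold and several densities. I'll subtract cell-free background from each frame and stain the 72-hour wells to check coverage, remembering that this cannot prove tight junctions have formed.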